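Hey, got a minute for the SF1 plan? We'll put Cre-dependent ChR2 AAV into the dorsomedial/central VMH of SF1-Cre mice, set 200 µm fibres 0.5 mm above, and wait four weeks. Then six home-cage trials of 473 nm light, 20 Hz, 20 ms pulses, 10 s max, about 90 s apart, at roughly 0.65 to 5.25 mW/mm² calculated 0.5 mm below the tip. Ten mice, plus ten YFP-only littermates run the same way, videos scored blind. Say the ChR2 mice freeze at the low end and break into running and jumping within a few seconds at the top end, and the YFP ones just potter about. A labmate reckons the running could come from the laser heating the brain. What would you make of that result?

Let me think about what the video actually records. It shows movement, which could come from ChR2-driven firing, from warming of the tissue, or from a mouse being startled by visible light. If ChR2 contributed nothing, I'd expect both groups to behave alike, since they share the surgery, virus exposure, fibres and illumination.

Heating is a fair thought, because brain tissue absorbs blue light and neurons are temperature-sensitive. Your irradiance is quoted 0.5 mm below the tip, so the tip itself is much brighter. Allowing for spreading and scattering, I roughly estimate several milliwatts leaving each fibre at the top setting. Pulses of 20 ms at 20 Hz give a 40% duty cycle, so the average is perhaps 2 to 3 mW. Over ten seconds, that should warm the nearby tissue by roughly a few tenths of a degree, with less at the target, and 90 seconds allows it to dissipate. That might nudge firing rates, but it is a poor candidate for triggering running and jumping within seconds.

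More decisively, the YFP mice receive the same heat and just potter about. To rescue the explanation, ChR2 tissue would have to absorb substantially more light, yet the opsin adds negligible absorption beside blood and the tissue itself. The same controls dispose of light leaking from the connector as the cause of the escape.

I'd read the result as ChR2-dependent activation of VMH SF1 neurons being sufficient to drive defensive behaviour, with weaker stimulation producing freezing and stronger stimulation producing running and jumping. That progression fits more light recruiting more neurons and driving them more reliably. Assuming histology confirms expression and fibre placement, I'd tell your labmate that the YFP group has already tested heating, and I'd go ahead with the plan.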